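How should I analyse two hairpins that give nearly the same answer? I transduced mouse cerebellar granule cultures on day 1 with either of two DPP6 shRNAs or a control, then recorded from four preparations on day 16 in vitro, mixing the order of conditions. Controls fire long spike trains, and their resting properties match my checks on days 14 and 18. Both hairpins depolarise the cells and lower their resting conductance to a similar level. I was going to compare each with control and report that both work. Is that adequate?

Yes, go ahead with that comparison. The usual reason to distrust such an experiment is recording at 8–10 days, while granule neurons are still changing electrically. DPP6 knockdown has much less effect then, and same-day controls cannot recover the shortfall. Your data come from day 16, and your controls fire well and are steady on either side of it. You have no reason to wait longer, repeat at another age or adjust for maturity.

1. For each cell, calculate G = ΔI/ΔV from the steady current during small steps near rest. A change of 10 pA for a 5 mV step, for example, corresponds to 2 nS. Apply the same recording-quality criteria to all groups.

2. Average the cells within each condition and preparation. Subtract each hairpin's mean from the corresponding control mean, and report the average difference across the four preparations with a confidence interval.

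3. Show resting potential, threshold current and capacitance alongside it. Loss of DPP6 should give depolarised cells that need less current to fire, with capacitance unchanged.

4. Leave the hairpins unranked unless the data separate them. Other channels remain open after DPP6 is lost, so effective hairpins can meet at a floor. Estimate that floor from your own cells, and remember that equal conductance need not mean equal protein loss.

5. To attribute the change to a TASK-3-like current, subtract the knockdown current–voltage curve from the control curve. The difference should rectify outwardly and reverse near the potassium equilibrium potential. Knockdown cells should also lose their response to pH 6.0, zinc or muscarine. Use conductance for the acid test, because low pH blocks sodium channels and muddles firing threshold.

6. To establish target specificity, check that hairpin-resistant DPP6 restores the resting properties, using the same recording age.

Your present data already support saying that both hairpins lower resting conductance.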